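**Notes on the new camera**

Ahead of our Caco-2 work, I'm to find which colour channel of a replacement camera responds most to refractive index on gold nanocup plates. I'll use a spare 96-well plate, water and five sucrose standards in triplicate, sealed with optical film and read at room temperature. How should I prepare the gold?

Evaporation could concentrate the standards, but the seal deals with that.

These sensors respond only close to the metal, so a sample that makes poor contact reads weakly. That is why Caco-2 can give more signal on 100 µg/mL polyethyleneimine than on bare gold, and why 20,000 cells can read stably when 10,000 don't. Reports vary, so that needs checking when the cell work begins.

The problem requires something that has to settle and stick, though, and my wells will contain only solutions. Dissolved sucrose fills the sensing region evenly without adhering to anything, so an adhesive coat has nothing to improve.

I'll leave the gold bare, add equal volumes of the standards, plot intensity against refractive index for each channel, and take the channel with the steepest response.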